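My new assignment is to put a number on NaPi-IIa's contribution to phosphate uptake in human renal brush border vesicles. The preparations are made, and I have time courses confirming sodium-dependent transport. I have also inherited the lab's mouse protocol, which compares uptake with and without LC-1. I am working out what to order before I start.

I need to order BAY-767, a selective NaPi-IIa inhibitor. LC-1 also inhibits NaPi-IIb/c, which contributes almost nothing in mice but roughly 20–40% of uptake in humans. The inherited protocol would credit all of that to NaPi-IIa.

I will measure sodium-dependent uptake in parallel with vehicle, BAY-767 and LC-1. The drop from vehicle to BAY-767 gives me NaPi-IIa, the gap between BAY-767 and LC-1 gives NaPi-IIb/c, and whatever survives LC-1 is non-SLC34 transport. Dividing each by the vehicle value gives its share.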